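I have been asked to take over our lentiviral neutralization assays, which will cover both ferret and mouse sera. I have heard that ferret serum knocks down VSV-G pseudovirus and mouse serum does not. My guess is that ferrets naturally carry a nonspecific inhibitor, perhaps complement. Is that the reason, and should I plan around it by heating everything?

An activity native to ferrets is possible, but nobody has shown that it is the cause. The reported contrast involves influenza-infected ferrets and protein-vaccinated mice, so infection history could account for it, as could sample handling. Nor can I rely on an hour at 56°C plus receptor-destroying enzyme. For all I know, that treatment could even introduce the effect.

Fortunately, I can choose a control without knowing the mechanism. What matters is whether it loses infectivity in my samples, because dividing by a shrinking number would conceal neutralization.

I will start with VSV-G for the mice, since it is easier to produce, and the reportedly unaffected RdPro envelope for the ferrets. If we only have VSV-G, it gets tested first. For each species, I will titrate three assay-ready sera in duplicate from my top concentration, on a plate with no-serum wells. A falling curve sends me to the other envelope, and two falling curves mean a viability check and no normalizing to either. I will use whichever control stays flat.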